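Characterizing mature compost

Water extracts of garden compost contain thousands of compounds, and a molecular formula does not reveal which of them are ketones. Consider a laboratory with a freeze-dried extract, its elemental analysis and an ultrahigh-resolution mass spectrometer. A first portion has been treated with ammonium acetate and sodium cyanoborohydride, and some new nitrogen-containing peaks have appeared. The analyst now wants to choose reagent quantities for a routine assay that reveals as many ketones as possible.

A generous excess is the customary way to complete a derivatization, but amination of natural organic matter can pass through a maximum. Five times the best dose may give about half the labeled signal, little better than a fivefold shortage. This unexplained behavior has not been established for every material, so compost needs its own dose series.

1. Obtain millimoles of oxygen by multiplying sample milligrams by oxygen mass fraction and dividing by 16.
2. Prepare replicate 2 mg portions in 1 mL of anhydrous methanol under argon, at ammonium/hydride equivalents of 0/0, 2/0.4, 10/2 and 50/10. Add the hydride half an hour after the ammonium.
3. Stir for two days at room temperature and evaporate. Take up at pH 2 in a hood, as hydrogen cyanide may form, then perform solid-phase extraction.
4. Adopt the dose giving both the largest nitrogen-containing signal share and the most extracted nitrogen. Nearly all new formulas should contain nitrogen.

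Seven days of stirring improves conversion but sacrifices carbon and reveals only modestly more ions. Counts remain lower bounds, and aldehydes also respond.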